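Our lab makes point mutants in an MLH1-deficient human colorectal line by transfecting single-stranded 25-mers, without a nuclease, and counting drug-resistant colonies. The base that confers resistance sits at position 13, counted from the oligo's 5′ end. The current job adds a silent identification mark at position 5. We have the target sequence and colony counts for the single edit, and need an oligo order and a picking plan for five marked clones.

**Ordering and checking the oligo**

1. Make position 13 a locked nucleic acid (LNA) and keep position 5 as DNA. Resistance reports only the central edit. An ordinary backbone usually loses the mark, apparently because an endonuclease removes the first six to eight nucleotides after annealing.
2. Specify phosphorothioate at linkages 5–6, 6–7 and 7–8, leaving the rest phosphodiester. This placement matters most, because any cut between the edits discards the mark. Capping the 5′ terminus does not help, and a block further inward leaves cleavable bonds beside the mark.
3. Pilot protected and unprotected oligos together, plating generously because the extra mismatch lowers yield. Compare resistant colonies per cell multiplied by p, the fraction carrying both edits, since colony counts alone hide the loss.
4. Pick enough colonies for a 95% binomial chance of five marked clones. Ten suffice if p is at least 0.7, whereas about eighty are needed near one in ten.
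5. Use your own p and keep spares, because the evidence covers one position at one mouse reporter locus.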